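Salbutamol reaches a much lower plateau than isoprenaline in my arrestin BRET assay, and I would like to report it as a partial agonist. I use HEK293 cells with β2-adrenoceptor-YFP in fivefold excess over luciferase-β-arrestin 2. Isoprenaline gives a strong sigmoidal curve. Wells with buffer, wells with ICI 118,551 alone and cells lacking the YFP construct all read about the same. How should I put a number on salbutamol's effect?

Subtract the buffer ratio, fit both curves, and report 100 × salbutamol's maximum ΔBRET divided by isoprenaline's. You would need to lower receptor expression first if spontaneous activity were already recruiting arrestin and compressing the responses. That shows up as a raised baseline which an inverse agonist brings down. Your baseline is at background and the inverse agonist ICI 118,551 leaves it there, so keep the fivefold excess. Average the percentage across independent transfections and describe salbutamol as a partial agonist for arrestin recruitment in this system.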